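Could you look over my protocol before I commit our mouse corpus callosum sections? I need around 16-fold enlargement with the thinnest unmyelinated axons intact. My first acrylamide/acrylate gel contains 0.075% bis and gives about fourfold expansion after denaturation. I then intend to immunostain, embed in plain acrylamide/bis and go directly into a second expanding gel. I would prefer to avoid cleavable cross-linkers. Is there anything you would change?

I would add two quenches, one before staining and one after the plain acrylamide sets. Both of those gels will contain bis molecules with an unused vinyl end. If you proceed directly, the incoming gel can graft onto these ends, which should make swelling more constrained or patchy. They are part of the mesh, so extra rinses won't remove them.

Each time, put the sample in water containing only 0.2% ammonium persulfate and 0.2% TEMED. Shake it gently at 37 °C for 2.5 hours. Follow with half an hour in water at that temperature and half an hour in water at room temperature, or residual initiator may gel your next solution too soon.

Re-expand after staining, and keep your neutral gel, since the ionic soak would otherwise roughly halve the width. Your dyes will encounter the second quench, so test their survival first.

I can't promise a particular gain, as some uncleaved protocols reach your target without quenching. Try adjacent spare sections both ways, and judge magnification, registration error and unbroken axons against pre-expansion images.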